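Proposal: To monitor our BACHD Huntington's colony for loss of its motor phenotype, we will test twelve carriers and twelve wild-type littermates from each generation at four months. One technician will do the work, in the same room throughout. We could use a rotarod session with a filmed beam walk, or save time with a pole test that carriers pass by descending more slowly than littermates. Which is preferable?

Review: The second option hangs a decision on one indirect number. Such numbers often respond to how subjects behave or are built, creating differences unrelated to the intended meaning. Chromosome counting from DNA contact sequencing is an example: the inactive X seems overabundant, possibly just because it folds differently.

Here, the manner of descent may distort the time. Carriers that skid or hurry, both untested possibilities, would appear capable, and you could discard a sound colony for having lost its phenotype.

Take the first option. Between 2 and 12 months, BACHD mice can complete pole tests faster than controls despite impaired coordination, and they can be quicker on beams too. Base acceptance on rotarod deficits and excess beam slips. Since the timing pattern is not uniform across laboratories, establish its direction in your first generation with a two-sided comparison, and thereafter always log times together with errors.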